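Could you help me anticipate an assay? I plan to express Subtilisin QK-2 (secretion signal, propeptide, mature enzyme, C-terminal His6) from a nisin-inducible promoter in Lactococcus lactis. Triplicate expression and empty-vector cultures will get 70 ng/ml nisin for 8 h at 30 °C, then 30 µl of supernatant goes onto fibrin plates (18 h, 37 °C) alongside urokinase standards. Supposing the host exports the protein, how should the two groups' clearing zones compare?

Let's imagine that the urokinase standards clear nicely, the empty vector stays blank, and our expression samples show nothing. Working backwards, we reach the step neither control sees, which is maturation. Exported subtilisin must fold, cut off its propeptide and then degrade it. Could that fail in Lactococcus? We have included the propeptide that guides folding, and processing is autocatalytic, so no Bacillus partner is required. The His6 tag sits at the opposite end from the cleavage site. Maturation may be incomplete, but it would have to fail almost entirely to leave no zone after 18 hours.

One step further back, our enzyme spends hours in a culture that is making lactic acid. Subtilisins prefer neutral to alkaline conditions and lose stability as the pH falls much below 5. In ordinary buffered M17 with 0.5% glucose, we would expect a final pH of roughly 5.5, which may cost some activity but is unlikely to destroy it. Our 30 µl then diffuses into a buffered plate near neutrality. We would check the harvest pH first if the zones were disappointing.

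Could we be misled the other way, by host proteases? The usual nisin-expression strains lack the PrtP protease, HtrA stays largely at the cell surface, and nisin does not digest fibrin. Our induced empty vector would reveal any such background anyway.

So we should expect distinct clearing zones around all three expression supernatants and little or none around the empty-vector samples. QK-2 digests fibrin directly, whereas urokinase needs plasminogen in the plate, so we report activity as urokinase-equivalent units per ml. The actual diameters will depend on how much active enzyme accumulates.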